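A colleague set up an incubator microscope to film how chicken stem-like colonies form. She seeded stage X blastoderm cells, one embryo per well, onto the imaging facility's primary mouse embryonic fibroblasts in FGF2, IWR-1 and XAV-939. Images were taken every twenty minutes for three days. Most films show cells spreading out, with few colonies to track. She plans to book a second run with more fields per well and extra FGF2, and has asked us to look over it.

Replace the primary fibroblasts with inactivated STO cells before filming again. In this medium, chicken blastoderm largely differentiates on primary feeders, under a camera as in any incubator. Only about a tenth of embryos can be expected to form stem-like colonies there, compared with most on STO. Combining inhibitors does not overcome this, and extra fields would mainly record more differentiation.

Prepare the next run as follows.

1. Grow STO in DMEM with 10% fetal bovine serum.
2. Apply mitomycin C at 10 µg/mL for two hours, wash, and freeze enough for seeding and passaging.
3. Try the batch and inhibitor doses on surplus embryos. The feeder preference rests on limited evidence, and its cause is unknown.
4. One day ahead, thaw feeders into 24-well plates coated with 0.1% gelatin.
5. Break up each area pellucida by gentle pipetting and give it its own well, with IWR-1, XAV-939 and 4 ng/mL FGF2. Drop the proposed increase, since 10–20 ng/mL impairs passaging. Leave out PD0325901 and CHIR-99021, which both hinder colony formation.
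6. Replace the medium daily. At two to three days, apply Accutase for five to seven minutes and replate on new STO in 12-well plates.
7. Score flat colonies whose cells have large nuclei and prominent nucleoli. Divide the embryos producing them by the embryos seeded, counting each embryo once however many fields were filmed.
8. Stain for SSEA-1, measure POUV, SOX2 and NANOG against fresh blastoderm, and check embryoid bodies for all three germ layers.

She should schedule filming early, because the cultures persist for only several passages and express pluripotency genes more weakly than fresh tissue. Any reserve should be frozen promptly and checked for recovery. Neither the films nor differentiation in a dish will demonstrate germline contribution.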